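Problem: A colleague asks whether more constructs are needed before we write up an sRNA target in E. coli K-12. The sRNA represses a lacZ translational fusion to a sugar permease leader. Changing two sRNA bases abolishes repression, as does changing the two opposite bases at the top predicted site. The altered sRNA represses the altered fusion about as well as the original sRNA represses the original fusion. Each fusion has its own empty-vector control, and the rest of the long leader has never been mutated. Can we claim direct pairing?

Go ahead and report direct pairing with the constructs you have. For each fusion, divide activity with empty vector by activity with each sRNA, and present the four ratios with their variation across biological replicates.

Extra reporters become necessary when compensation at the top site fails and the same sRNA bases could also pair elsewhere in the message. The sRNA mutation may then have broken two duplexes while the target mutation repaired only one. In that event, you would search the leader and early coding region for other matches and compensate them singly and together.

Here, however, the altered sRNA represses the altered fusion at about the original strength. Each mutation disrupts regulation alone, and the two together restore it, so no unrepaired site is blocking rescue. This is a clean switch of specificity, and the length of the untested leader does not weaken it. State that the sRNA represses by pairing at the tested site. Avoid calling it the only binding site, which your conclusion does not require.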